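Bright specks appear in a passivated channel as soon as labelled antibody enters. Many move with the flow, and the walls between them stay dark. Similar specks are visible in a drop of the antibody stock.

These are almost certainly antibody aggregates. They're already in the stock and they travel with the flow, while the dark walls suggest your passivation is working.

Spin an aliquot at 15,000 to 20,000 g for 10 to 15 minutes at 4 °C. Take the upper liquid, leaving the bottom few microlitres even if you can't see a pellet, and dilute it into freshly filtered buffer. Adding 0.05% Tween 20 helps limit new clumps if your assay tolerates it, but leave it out with live cells or lipid bilayers.

Before loading, image drops of spun antibody, unspun antibody at the same dilution and buffer alone, using identical settings. If the spun drop is clean, carry on in a fresh channel, since stuck aggregates rarely wash away completely. Specks in the buffer alone mean that it needs replacing too.

If some survive the spin, pass the antibody through a low-binding 0.1 or 0.22 µm spin filter, then check your signal, as you may lose some protein. Specks that return quickly suggest a damaged or overlabelled conjugate. In that case, use a new vial, or aim for about two to four dyes per antibody if you label it yourself.

Store small aliquots in the dark, avoid vortexing and repeated freezing, and make the spin routine before each run.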